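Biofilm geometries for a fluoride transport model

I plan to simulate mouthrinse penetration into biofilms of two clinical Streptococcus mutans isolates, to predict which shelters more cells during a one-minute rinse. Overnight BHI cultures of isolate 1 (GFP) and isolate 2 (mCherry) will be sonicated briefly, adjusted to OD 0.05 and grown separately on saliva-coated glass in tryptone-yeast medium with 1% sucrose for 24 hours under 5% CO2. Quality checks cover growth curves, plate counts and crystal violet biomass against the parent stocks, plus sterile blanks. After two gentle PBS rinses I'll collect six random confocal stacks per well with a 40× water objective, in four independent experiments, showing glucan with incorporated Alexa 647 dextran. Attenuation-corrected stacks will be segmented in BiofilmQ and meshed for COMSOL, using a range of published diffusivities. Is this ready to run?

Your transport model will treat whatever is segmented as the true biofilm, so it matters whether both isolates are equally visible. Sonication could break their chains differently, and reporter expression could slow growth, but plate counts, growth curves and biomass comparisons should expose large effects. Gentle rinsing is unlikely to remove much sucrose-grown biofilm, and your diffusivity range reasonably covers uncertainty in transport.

But does each labeled strain build the same shape as its parent? Each isolate has its own construct, and your checks measure amount, which can be equal in a lawn and in scattered mounds. Reasoning only makes a label effect possible. It has been found experimentally in S. mutans, on thin evidence and without an established cause, that an mCherry construct can make one isolate aggregate while leaving another unchanged.

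If that happened here, you would see normal growth and biomass, with isolate 2 forming clumps in all four experiments. COMSOL would show fluoride reaching their centers late, and you would call isolate 2 more protective when its parent might grow as a lawn.

Before meshing, image both labeled strains beside their unlabeled parents in three experiments, five stacks per sample, using one spectrally separate counterstain so that all are equally visible. Compare coverage, aggregate size and thickness, and model only strains that match their parents.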